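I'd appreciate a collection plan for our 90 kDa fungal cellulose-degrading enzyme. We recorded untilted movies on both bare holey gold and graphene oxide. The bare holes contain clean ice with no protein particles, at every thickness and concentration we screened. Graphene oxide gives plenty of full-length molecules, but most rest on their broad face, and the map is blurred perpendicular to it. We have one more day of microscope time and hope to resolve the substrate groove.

Use the day to try tilting your graphene oxide grids. When unsupported ice yields mostly partial molecules, I first reclassify those images for rare intact ones offering other views. Your bare holes are empty, however, so they have nothing to recover.

Begin with a modest set at 30–35° and process it during the session. Look for fresh orientations with visible secondary structure and reduced blurring in the map, and keep collecting only if you get both. Tilted images carry less signal, and experience with small proteins tilted on this support is limited.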